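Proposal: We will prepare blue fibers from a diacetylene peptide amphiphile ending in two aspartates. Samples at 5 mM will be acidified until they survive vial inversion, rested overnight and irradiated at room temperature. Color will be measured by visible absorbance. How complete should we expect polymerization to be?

Review: You push a preparatory step hard and judge it by something other than the product. Useful output often peaks at a moderate setting while such signs keep improving. Lung organoids forced to mature by withdrawing growth signals, for example, show strong markers yet can, for unknown reasons, resist separation into intact cells.

Gel firmness is your marker, and I suspect it promises more polymer than you will get. Suppressing charge can reduce diacetylene polymerization, probably because the reaction needs a particular packing. A glutamate-bearing relative reacts best as a liquid at pH 7, though yours may peak elsewhere. Please start there, without added salt, and irradiate alongside samples at pH 5, pH 9 and your gelling pH. Choose by absorbance integrated from 400 to 700 nm.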